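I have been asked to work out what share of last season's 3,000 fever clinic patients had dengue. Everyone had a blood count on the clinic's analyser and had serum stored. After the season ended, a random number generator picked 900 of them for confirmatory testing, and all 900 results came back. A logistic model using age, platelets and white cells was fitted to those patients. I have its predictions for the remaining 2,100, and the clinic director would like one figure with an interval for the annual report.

Data like these arise when a clinic can afford blood counts for everyone but confirmation for only some. What I need to know is how the tested patients came to be tested.

Had they come from another hospital or season, I would distrust an average of the predictions, because it would be dragged towards the training prevalence. Iterative re-estimation would be no dependable rescue, since it can read unrelated differences in blood counts as extra or missing dengue. I would have to ask for representative diagnoses.

But my 900 were picked at random from the very population I am describing. Tested and untested patients share the same underlying prevalence and the same blood count patterns, so ordinary averaging is appropriate.

I will add the confirmed positives to the sum of the 2,100 predicted probabilities and divide by 3,000. For the interval, I will resample patients, refit and recalculate. The answer should sit close to the positive fraction among the 900, which is itself good to about three percentage points. I need no adjustment and no further testing.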